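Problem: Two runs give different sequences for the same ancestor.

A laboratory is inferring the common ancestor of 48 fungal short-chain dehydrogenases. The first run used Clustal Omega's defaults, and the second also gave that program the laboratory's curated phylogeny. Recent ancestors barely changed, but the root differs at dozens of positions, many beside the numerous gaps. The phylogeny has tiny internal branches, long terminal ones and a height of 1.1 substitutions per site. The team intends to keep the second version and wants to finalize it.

Tiny internal branches beneath long tips, combined with plentiful gaps and a root target, mark the case in which a better guide tree can give a poorer ancestor. Here even the true phylogeny tends to hurt the deepest nodes with Clustal Omega or PAGAN, although it benefits most others. The second run therefore deserves no automatic preference. Work through these actions before accepting either.

1. Estimate the indel rate from an existing alignment, and review it alongside tree shape, height and target depth. Expect every aligner to get most of a deep ancestor wrong on star-like trees at height 2.0 with 0.05 indels per substitution, or height 1.0 with 0.125.
2. Most importantly, realign using `mafft --localpair --maxiterate 1000` (L-INS-i), or `mafft --genafpair --maxiterate 1000` (E-INS-i) for several alignable domains. These usually give better roots than even phylogeny-aware tools. Stay away from default FSA.
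3. Align again with PRANK plus the curated phylogeny, a pairing that helps from root to tips.
4. Should Clustal Omega be mandatory, take the default run for the root and reserve the other for more recent ancestors.
5. Keep all columns, and apply marginal reconstruction with likelihood-based indel inference. The curated phogeny belongs in this step regardless of what guided the alignment.
6. Record every conflict between the ancestors as uncertain. Be wary of one that far exceeds the others or the extant enzymes in length. Separating homologous residues probably inserts spurious ones into the ancestor, and appears less forgivable than packing unrelated residues together.

The ranking is known from simplified simulations and could differ in current software. To break a tie, simulate this family on its phylogeny with plausible indel rates and repeat each workflow. From a pairwise alignment of true and recovered roots, compute accuracy = 1 − (extra residues + missing residues + mismatches) / alignment length. Leave other nodes out of the score, as they can hide a failure at the root.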